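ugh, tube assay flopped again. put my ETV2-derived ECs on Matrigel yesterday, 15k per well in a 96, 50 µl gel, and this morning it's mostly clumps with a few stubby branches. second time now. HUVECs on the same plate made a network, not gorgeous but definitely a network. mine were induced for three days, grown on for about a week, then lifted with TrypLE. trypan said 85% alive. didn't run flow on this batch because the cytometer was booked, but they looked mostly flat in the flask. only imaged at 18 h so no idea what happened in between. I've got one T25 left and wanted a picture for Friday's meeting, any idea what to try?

My best bet is a mixed or drifting culture, since ETV2 cells can lose endothelial identity after dox withdrawal and still look flat. They could also have formed an early network that collapsed by 18 hours. The HUVECs make bad gel unlikely.

Feed the T25 with 50 ng/ml VEGF today and repeat tomorrow with 10k, 15k and 20k per well, in complete endothelial medium plus VEGF, alongside HUVECs. Keep TrypLE brief and image at 2, 4, 6 and 8 hours. An early network means it was timing, and that's your picture.

Plate some leftovers on fibronectin and stain for VE-cadherin, which needs no cytometer. If it's uniform, the junctions make a good fallback image for Friday. If it's patchy, enrich with CD144 beads or reinduce. For a fresh dox-only induction, start near confluence and use plain DMEM/F12 (not Advanced), since insulin lowers purity.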